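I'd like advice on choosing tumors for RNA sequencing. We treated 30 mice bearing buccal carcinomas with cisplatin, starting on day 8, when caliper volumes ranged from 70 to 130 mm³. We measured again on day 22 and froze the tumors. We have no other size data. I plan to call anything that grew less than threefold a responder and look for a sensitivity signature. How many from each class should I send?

Rebuild the classes before you pay for sequencing. Each label depends on a day 8 reading that may be mostly cheek muscle, since almost no tumor can read as 100 mm³ there. Imagine two mice that both read 100 and later 250. One tumor might have started at 10 mm³ and the other at 80, yet both would be called responders. No correction factor will recover those baselines.

Drop the ratio, and exclude nobody on the early reading. Because treatment began on a fixed day, you can model expression against absolute day 22 volume, ideally in all 30 tumors. Call the result an exploratory signature of size after treatment, because a small tumor may simply have engrafted poorly. This fallback is reasoned rather than tested.

To study sensitivity, run a cohort with vehicle controls and CT scans before and after dosing. Measure each one-sided tumor by automated subtraction of the mirrored healthy cheek, randomize within blocks of imaged volume, and form ratios only where baselines far exceed rescan error. Blind caliper readings of tumor-free cheeks will show how much normal tissue contributes.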